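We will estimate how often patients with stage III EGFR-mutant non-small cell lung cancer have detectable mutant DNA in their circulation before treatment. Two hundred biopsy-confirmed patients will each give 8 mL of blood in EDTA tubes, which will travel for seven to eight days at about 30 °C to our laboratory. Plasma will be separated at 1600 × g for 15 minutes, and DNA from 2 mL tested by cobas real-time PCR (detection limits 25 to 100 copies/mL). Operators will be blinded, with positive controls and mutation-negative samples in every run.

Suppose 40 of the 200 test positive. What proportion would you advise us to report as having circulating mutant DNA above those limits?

EDTA prevents clotting and slows plasma nucleases, but it does not stabilise blood cells, which is why plasma for circulating DNA is normally separated within hours. Over seven to eight days at 30 °C, white cells will break down and release genomic DNA, plausibly raising the wild-type background by tens of times or more, while some of the short tumour fragments degrade. Centrifugation on arrival cannot remove DNA that has already been released.

That matters here because stage III tumours often shed little DNA, leaving many true positives near the detection limit. Losing a few copies, or having to amplify them against a large excess of normal DNA, can turn those samples negative. The quoted limits of 25 to 100 copies/mL apply to properly handled plasma. Blinding and run controls will not expose the loss, since the controls test the assay and do not show what happened to mutant DNA in transit.

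I would therefore advise against reporting any proportion as the prevalence above those limits. You could state that 20% tested positive after delayed processing (95% confidence interval roughly 15% to 26%), but this probably underestimates the true figure by an amount these data cannot reveal.

Before recruiting, arrange to separate plasma locally within about four hours and ship it frozen. Alternatively, use cell-stabilising tubes and keep transport within their validated time and temperature range.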